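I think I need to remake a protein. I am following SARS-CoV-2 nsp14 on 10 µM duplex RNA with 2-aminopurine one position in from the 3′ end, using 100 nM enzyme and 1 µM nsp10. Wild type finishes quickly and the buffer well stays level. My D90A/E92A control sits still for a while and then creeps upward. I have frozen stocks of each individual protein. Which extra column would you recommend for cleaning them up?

Spend one plate locating the activity before you add a column. A rise does not establish that your stocks are dirty. D90A/E92A may retain some nsp10-dependent activity, although this is disputed and may not hold in your hands. The delay is also compatible with slow catalysis, since your reporter is freed only by the second excision.

Provided your stocks were purified separately, set up six reactions at your present concentrations. Give the RNA no protein, nsp10 only, mutant only, wild type only, mutant plus nsp10, or wild type plus nsp10. Keep reading long after wild type plateaus.

If either nsp10 or the mutant alone roughly reproduces the creep, suspect contaminating RNase and repurify that stock. If the creep requires both, the result favors catalysis by the complex. It cannot rule out a trace of wild-type nsp14, which would respond to nsp10 too.

Compare the lags and subsequent slopes per unit enzyme, and look for cleavage by the same preparation on a gel. Report whether you detected activity, along with your conditions and detection limit.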